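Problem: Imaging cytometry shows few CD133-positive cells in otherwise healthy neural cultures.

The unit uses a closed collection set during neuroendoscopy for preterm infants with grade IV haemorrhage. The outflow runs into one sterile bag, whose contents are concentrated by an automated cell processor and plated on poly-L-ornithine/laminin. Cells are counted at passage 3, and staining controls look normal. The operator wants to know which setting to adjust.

Such counts can arise when one bag receives both the cerebrospinal fluid that was standing in the ventricles and the litres of Ringer's solution that follow. The standing fluid gives cultures in which roughly three cells in five carry CD133. For the rinse, expect nearer one in four. A single bag mixes these sources before the processor sees them, and concentrating the mixture cannot separate them again.

Correct the collection before adjusting the instrument. Ask the surgical team to attach a 50 mL syringe to the outflow and draw with minimal suction before any irrigation. They should cap and label it, and only then connect the bag. Centrifuge the syringe contents alone for 10 minutes at 370 × g, and plate as before. Do not top up a small pellet with concentrate from the bag, since this will probably reduce purity.

Experience is confined to one centre and concerns proportion rather than total yield. To confirm the diagnosis on your equipment, image separate syringe and bag cultures from the same infants at matching passages.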